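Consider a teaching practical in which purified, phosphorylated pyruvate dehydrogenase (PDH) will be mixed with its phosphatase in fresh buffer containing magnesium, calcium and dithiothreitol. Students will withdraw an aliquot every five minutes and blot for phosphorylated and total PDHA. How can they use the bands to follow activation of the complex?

Activity depends on enzyme amount, inhibitory phosphorylation and the oxidation state of the DLAT subunit. Under peroxide, DLAT oxidation can outweigh phosphate removal, an effect that differs between laboratories and calls for a direct activity check. This tube, however, contains a reductant and no added oxidant, and the enzyme amount is fixed. Only phosphorylation changes, so its loss signals activation. Divide each phospho-PDHA signal by total PDHA, normalize to time zero and plot against time. Read the falling curve as PDH switching on.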